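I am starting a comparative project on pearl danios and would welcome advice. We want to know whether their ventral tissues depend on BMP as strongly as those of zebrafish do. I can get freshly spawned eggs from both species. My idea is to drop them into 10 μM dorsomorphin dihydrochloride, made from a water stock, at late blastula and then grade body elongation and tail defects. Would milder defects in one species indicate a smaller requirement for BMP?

Dechorionate both species before dosing, including their water controls. In zebrafish this treatment moderately dorsalizes naked embryos but reportedly does far less to intact ones, so an apparent species difference might reflect their chorions. For zebrafish, use 0.5 mg/mL pronase at about 3 hours until chorions start collapsing, rinse three times, and keep embryos submerged on thin agarose. Pilot the digestion separately for pearl danios. The evidence is thin and limited to zebrafish, so test intact and naked siblings of each species, with and without drug, before interpreting milder defects.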